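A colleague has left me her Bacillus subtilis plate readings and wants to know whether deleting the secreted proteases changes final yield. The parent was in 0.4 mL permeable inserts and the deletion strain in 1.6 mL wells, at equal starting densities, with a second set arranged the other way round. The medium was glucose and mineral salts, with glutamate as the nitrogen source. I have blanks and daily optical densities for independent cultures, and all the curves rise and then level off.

A hasty comparison of total cells per compartment would make whichever strain sat in the well look four times better, simply because it had four times the liquid. I need yield per millilitre.

Could the unequal volumes also change the biology? The starting non-producer fraction is its density times its volume, divided by the sum of those products for both strains. That gives 1.6 / 2.0 = 0.8 in one arrangement and 0.2 in the other. If nitrogen were available only through protein digestion, this would matter greatly. At 0.8, non-producers can drain enough of the released nutrients to stop both strains growing, despite the membrane.

But her nitrogen source is glutamate, and her carbon source is glucose. Both strains take these up directly, so neither depends on the protease. The ordinary yield comparison is right, and I'll go ahead with it.

1. I'll subtract the medium blank from each reading and correct for any dilution and path length differences.
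2. I'll plot each culture and take its yield from the level part of its own curve, subtracting its starting density.
3. I'll average any technical repeats, so that each independent culture counts once.
4. I'll compare strains in matching positions, insert with insert and well with well, since aeration and evaporation may differ.
5. For each position, I'll divide deletion yield by parent yield and report the ratio with a confidence interval.

I expect a ratio near one, because making protease should cost Bacillus little on directly usable nutrients. Labs working with different organisms get mixed results from such pairings, so I'll check that expectation against her curves and intervals. My reply will state that the answer applies to this glutamate medium. She doesn't need a new ratio series to answer her question.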